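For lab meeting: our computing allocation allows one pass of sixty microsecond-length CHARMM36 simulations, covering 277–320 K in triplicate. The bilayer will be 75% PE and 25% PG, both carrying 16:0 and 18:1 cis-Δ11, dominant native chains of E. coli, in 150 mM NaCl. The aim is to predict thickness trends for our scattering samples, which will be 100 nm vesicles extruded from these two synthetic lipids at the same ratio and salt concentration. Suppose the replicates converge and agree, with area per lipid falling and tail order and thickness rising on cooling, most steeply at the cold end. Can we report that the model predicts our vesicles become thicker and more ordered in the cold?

The claim is about direction, for vesicles with the same lipids, ratio and salt as the simulation. I can therefore set aside cardiolipin, proteins and the chain remodelling that living E. coli undertakes in the cold, since none occurs in these samples.

Cooling does more than tighten a fluid bilayer, however. From memory, POPE melts near 298 K and POPG near 271 K, so I would guess that this similar, PE-rich mixture starts to gel somewhere in the lower part of our range. A microsecond trajectory can remain supercooled, and three replicates can agree because all three are trapped. The steep cold end could reflect incipient freezing, and convergence would not establish the equilibrium phase. But would that reverse the claim? A gel is thicker and more ordered than the fluid, so missed freezing would make us underestimate the change. Chain tilt is unlikely to cancel that gain in a PE-rich bilayer, and partial demixing into PE-rich gel domains should still raise the average thickness and order.

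The salt also does more than screen charge, because sodium associates with the headgroups and can condense the bilayer. An error in that binding could shift the absolute area, but is very unlikely to invert its temperature dependence. Likewise, the water model's low viscosity changes the kinetics, which we are not reporting.

Extrusion imposes curvature, but a bilayer about 4 nm thick on a 50 nm radius is locally close to flat. Curvature may broaden the transition, and cold vesicles may facet, without making the membrane thin on cooling. The charged PG should also discourage multilamellar stacking.

These uncertainties bear on the size of the change and the temperature at which it is steepest, and the proposed sentence claims neither. I see little risk that the direction is wrong, so I would run the simulations as planned and, given those results, report that the model predicts our vesicles become thicker and more ordered in the cold.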